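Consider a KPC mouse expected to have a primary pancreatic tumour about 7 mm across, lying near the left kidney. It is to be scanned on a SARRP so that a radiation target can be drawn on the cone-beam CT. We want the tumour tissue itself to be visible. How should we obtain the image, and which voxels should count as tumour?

A voxel's brightness reflects X-ray attenuation. Assume, as a working model, that brightness is B = T + kC, where T is the tissue's own contribution, C is its contrast agent concentration and k is a constant. The difference between tumour and neighbour is then ΔB = ΔT + kΔC.

These soft tissues attenuate similarly, so ΔT is small. Extra projections reduce noise without enlarging it, and the tumour stays hidden. We therefore need a concentration difference.

Its timing comes from observation, since the equation cannot predict it. The liver agent Fenestra LC accumulates in these tumours. One hour after injection, vessels show but the tumour's outline is unclear. By 24 hours, the tumour is patchily bright.

Patchiness means that C varies within the mass, and some tumour can be as dim as kidney. A threshold that excludes kidney can therefore exclude tumour, while admitting enhanced liver and spleen.

So inject Fenestra LC intravenously, initially at the supplier's dose, and scan the following day. Exclude liver and spleen by shape and position, and count the whole mass, dim voxels included.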